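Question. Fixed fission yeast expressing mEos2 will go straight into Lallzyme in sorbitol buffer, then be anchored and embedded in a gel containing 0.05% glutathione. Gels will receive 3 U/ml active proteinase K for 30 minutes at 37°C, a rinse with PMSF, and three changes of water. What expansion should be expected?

Model answer. An inhibitor appears in a procedure with little proteolysis to spare. That can matter when a contaminating enzyme does some of the necessary cutting. Lallzyme's protease probably does so, which would explain why PMSF during wall digestion leaves cells small or distorted.

To have that effect, however, the inhibitor must arrive before the cutting is done. Here it follows both complete digestions, and it cannot rejoin peptide bonds.

Expect about fivefold expansion of cells and nuclei. The procedure can run as written, since Lallzyme works uninhibited, while glutathione and the absence of early detergent protect the fluorescence.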